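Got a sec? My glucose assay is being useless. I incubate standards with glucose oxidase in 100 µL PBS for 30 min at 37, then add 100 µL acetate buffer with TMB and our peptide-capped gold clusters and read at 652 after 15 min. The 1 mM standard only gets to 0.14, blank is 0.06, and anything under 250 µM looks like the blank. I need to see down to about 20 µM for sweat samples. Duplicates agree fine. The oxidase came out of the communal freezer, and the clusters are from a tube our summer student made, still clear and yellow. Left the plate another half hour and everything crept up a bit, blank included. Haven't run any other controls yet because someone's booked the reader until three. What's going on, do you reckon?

I reckon the clusters are the weak link. They typically need millimolar peroxide or more, and your top standard supplies at most 0.5 mM after mixing. With HRP, that would give an intense color.

Set these up now, since you can judge them by eye:

- Replace the glucose with fresh 1 mM peroxide in PBS. If it stays pale, the detection step is at fault. Strong blue points to the oxidase step.
- Repeat that with the peroxide in acetate. If it improves, PBS is pulling the pH up, so use 0.2 M acetate at pH 4 and check the final mixture.
- Develop an oxidase-treated 250 µM standard with about 1 µg/mL HRP. Strong blue clears the oxidase. If HRP responds only to added peroxide, get fresh, low-catalase oxidase.

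Give each its own blank. If the clusters are weak, try three to five times more at 37 °C, after spin filtering to remove free peptide, or make a fresh batch. Check the student's recipe first: glutathione clusters come out much more active if brought to about pH 10 with NaOH before heating, though another peptide would need its own pH screen. Clear and yellow says little about activity, and longer development won't help much while the blank rises too.

Reaching 20 µM with these clusters is a stretch. If the sweat measurements are the priority, switch to HRP with TMB or Amplex Red, either of which should get there. Check recovery in spiked sweat, because urate and ascorbate can suppress the signal.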